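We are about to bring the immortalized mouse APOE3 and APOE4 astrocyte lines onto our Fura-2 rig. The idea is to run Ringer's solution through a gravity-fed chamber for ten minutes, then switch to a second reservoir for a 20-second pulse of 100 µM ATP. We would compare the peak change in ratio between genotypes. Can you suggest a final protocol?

Fill both reservoirs with DMEM containing 10% fetal bovine serum, and use it for every wash as well. In that medium, expect APOE4 peaks around two and a half times the APOE3 ones.

Ten minutes of Ringer's would give you a false negative. It removes the serum lipoproteins that restrain the APOE3 response, and 2-5 minutes is enough for that response to catch up with the unchanged APOE4 one.

Reserve Ringer's for separate coverslips testing lipid withdrawal, and compare the genotypes by their baseline-to-peak ratio change with serum flowing throughout.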